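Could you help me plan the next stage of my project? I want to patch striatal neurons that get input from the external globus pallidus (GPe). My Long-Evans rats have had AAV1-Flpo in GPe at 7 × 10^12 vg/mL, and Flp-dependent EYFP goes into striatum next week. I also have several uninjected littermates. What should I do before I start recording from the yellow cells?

Use those littermates to establish transport direction. AAV1 also moves retrogradely, so yellow cells might simply project to GPe. Your design appears to label predominantly recipients despite that huge projection, but labs disagree, so test it yourself.

1. Give some littermates 5% FluoroGold at the same GPe site, at least four days before perfusion. Expect similar cell densities in matrix and striosomes.
2. Label GPe axons in others. Expect boutons about five times denser in matrix. Confirm VGAT rather than VGluT1 or VGluT2, because motor cortical and thalamic axons share that preference.
3. Perfuse some EYFP rats more than two weeks after the reporter injection.
4. Stain all groups for mu-opioid receptor. Count striosomes and equal adjacent matrix areas within the labeled territory, calculating matrix/(matrix + striosome) per rat.

A strong shift from FluoroGold toward the boutons supports transsynaptic labeling. The retrograde share is roughly capped at (1 − viral fraction)/(1 − tracer fraction), provided neither virus prefers a compartment.

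Then confirm individual inputs optogenetically, using a cesium chloride internal solution, since potassium chloride can miss over half of the responses.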